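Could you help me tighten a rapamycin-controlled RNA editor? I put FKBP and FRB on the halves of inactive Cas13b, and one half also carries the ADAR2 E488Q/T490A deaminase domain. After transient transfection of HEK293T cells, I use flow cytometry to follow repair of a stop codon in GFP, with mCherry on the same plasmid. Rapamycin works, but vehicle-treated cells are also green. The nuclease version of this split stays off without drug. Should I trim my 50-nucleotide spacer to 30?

Keep the spacer for now, and test the deaminase first. Rapamycin controls only recruitment. Your deaminase is always active and, when overexpressed, can repair the reporter without any guide, so a tight nuclease switch is little reassurance.

Measure GFP/mCherry at matched deaminase expression for reporter alone (R), reporter plus the deaminase-bearing half (A), that mixture plus guide (G), and the complete editor with vehicle (D) or rapamycin (L). Approximately, A−R is guide-independent editing, G−A is the guide's contribution, and D−G is uninduced reassembly. Include a non-targeting guide and an unrelated-protein deaminase fusion as checks.

Expect A−R to dominate, with the guide adding little. If (A−R)/(D−R) is large, compare wild-type, E488Q and E488Q/T490A domains. Your double mutant tends to raise both induced editing and leak. Choose the best L/D that still edits enough, and confirm it by sequencing RT-PCR products.

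This expectation comes from limited work with a light-controlled reporter system, so let your controls decide. Tile spacers afterward, with and without drug, since shortening can sacrifice induced editing.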